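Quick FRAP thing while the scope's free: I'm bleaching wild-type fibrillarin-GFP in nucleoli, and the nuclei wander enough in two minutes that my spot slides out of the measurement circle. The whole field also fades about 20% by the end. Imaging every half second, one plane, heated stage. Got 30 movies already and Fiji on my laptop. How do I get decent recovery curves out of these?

Register the movies, then normalize to whole-nucleus fluorescence. Both problems are routine, so your 30 movies are probably usable.

1. Crop around each nucleus and align with StackReg (BIG-EPFL update site) in Rigid Body mode. If the bleach throws it off, calculate transforms on a blurred, contrast-saturated copy and apply them to the original with MultiStackReg.
2. Draw regions for the bleached spot, whole nucleus and cell-free background, then run Multi Measure in the ROI Manager. If the nucleolus still wanders, track it with TrackMate or reposition the circle manually.
3. Subtract background from both signals, divide spot by nucleus in every frame, and scale the prebleach average to 1. This corrects both the fade and the fluorescence lost in the bleach.
4. Set the first postbleach frame to time zero and fit each cell separately with Curve Fitting or easyFRAP. Start with one exponential, and report half-time and mobile fraction, calculated as (plateau minus postbleach) divided by (1 minus postbleach).

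Discard movies where the nucleolus leaves focus, which registration can't fix. If curves are still climbing at two minutes, the mobile fraction is uncertain.

While the scope's free, record a few unbleached movies, which should come out flat after correction. For new FRAP runs, let the stage settle, use autofocus hold, take ten prebleach frames, and slow to one frame every two seconds after the first 20 seconds.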